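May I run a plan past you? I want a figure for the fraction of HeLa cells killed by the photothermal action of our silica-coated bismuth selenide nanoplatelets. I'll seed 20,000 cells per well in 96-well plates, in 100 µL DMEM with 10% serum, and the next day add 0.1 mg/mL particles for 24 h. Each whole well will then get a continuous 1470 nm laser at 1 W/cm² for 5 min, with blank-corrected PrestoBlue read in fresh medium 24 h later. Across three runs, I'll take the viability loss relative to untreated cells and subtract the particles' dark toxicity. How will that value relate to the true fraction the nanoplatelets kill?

Subtracting dark toxicity isolates photothermal killing by the particles only if the laser alone is harmless. At 1470 nm, that depends on water, which has a strong absorption band with a coefficient of roughly 30 per centimetre. A 100 µL fill in a 0.32 cm² well is about 3 mm deep, so the medium absorbs essentially the entire beam.

Each well receives about 0.32 W, or 96 J over five minutes. Its liquid needs only about 0.42 J per degree, giving initial heating of roughly 0.75°C per second. Going from 37°C to a rapidly damaging 55°C requires retaining just 8 J. Conduction and evaporation will limit the rise, but are unlikely to prevent heating by tens of degrees, with or without particles.

The particles also have little opportunity to add heat. With illumination from above, almost no light reaches those on or inside the cells. From below, they receive light, but the total absorbed power is still nearly unchanged.

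The calculated value will therefore greatly overestimate the fraction killed by the nanoplatelets. Most cells will probably die from water heating, while the particles' true photothermal contribution may be near zero. Particle-free irradiated wells with temperature measurement would reveal this, although subtraction cannot rescue the experiment if those wells are already dead. The practical fix is a wavelength that water absorbs weakly, such as 808 or 1064 nm, with untreated, particle-only, laser-only and combined groups, at an exposure that leaves laser-only cells viable.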